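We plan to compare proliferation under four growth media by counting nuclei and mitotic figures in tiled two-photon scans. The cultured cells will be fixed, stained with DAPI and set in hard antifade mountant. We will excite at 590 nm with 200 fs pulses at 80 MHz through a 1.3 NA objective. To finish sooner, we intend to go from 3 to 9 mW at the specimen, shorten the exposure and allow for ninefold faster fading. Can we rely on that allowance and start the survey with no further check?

**1. Is ninefold a sufficient allowance for the fading rate?**

Yes. In this preparation and with these optics, bleaching between 2.5 and 10.5 mW rises faster than linearly but no faster than power squared. Tripling power therefore speeds fading about 3–9 times. The 27-fold increase predicted by the cubic rule for some other dyes does not apply, and planning around it could make the survey needlessly slow.

**2. Does it follow that equally bright tiles will lose no more DAPI at 9 mW?**

No, that is still an open question. Below about 7 mW, signal grows roughly as power to the 1.7, which would give 6.5 times the signal on tripling. Dividing 3–9 by 6.5 gives a calculated 0.5–1.4 times the bleaching for the same photon count. At 9 mW, reversible saturation reduces the signal gain, so the cost can be higher still. This matters for proliferation because tile overlaps are scanned repeatedly. If faded nuclei there drop below the detection threshold, the counts will be wrong.

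**3. What should be done before the survey?**

Compare fading at equal photon counts on a spare coverslip.

1. Choose six fresh fields. Fix the detector gain so that no pixels clip at either power.
2. Take a brief first image of every field at one common low power.
3. Image three fields at 3 mW and three at 9 mW until fading is measurable.
4. For each nucleus, add up the background-subtracted counts over successive frames and divide by its brightness in the brief first image. This allows for differences in staining.
5. Plot the fraction of signal remaining against that running total, and inspect the nuclei for damage.

Run the survey at 9 mW if its curve overlaps or lies above the 3 mW curve and structure is intact. If it drops faster or damage appears, survey at 3 mW.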